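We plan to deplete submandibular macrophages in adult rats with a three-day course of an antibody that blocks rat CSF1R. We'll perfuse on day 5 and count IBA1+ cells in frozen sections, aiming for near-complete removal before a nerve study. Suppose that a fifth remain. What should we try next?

First ask what that fifth contains, since your marker merges several populations. A short interruption of a growth signal can remove one established cell type and leave another, even if both required it during development. The same remainder could thus mean uniform partial loss or one nearly intact subset.

If yours were an intact population beside the nerves, you might increase the dose to no purpose, or accept the depletion with the most relevant cells still there.

In the mouse gland, brief blockade markedly reduces CD11c+ macrophages, whereas the CD206+CD163+ cells near nerves and vessels are relatively spared in some labs and depleted in others. Nobody has established why, and rats may differ. Add CD163 to your IBA1 stain in a few treated and isotype animals, and estimate absolute numbers of positive and negative macrophages. If one subset persists, pilot a different regimen or an independent ablation method, and count both again before fixing group sizes.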